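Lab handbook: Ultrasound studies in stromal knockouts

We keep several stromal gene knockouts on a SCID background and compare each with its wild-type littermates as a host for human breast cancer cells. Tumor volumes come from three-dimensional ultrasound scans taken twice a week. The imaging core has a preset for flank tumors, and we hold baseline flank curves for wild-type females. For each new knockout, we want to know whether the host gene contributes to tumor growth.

A tumor's volume reflects the host and the implantation site together, so a host effect can be visible in one tissue and undetectable in another. With MDA-MB-231, a stromal gene can matter detectably only in the mammary fat pad, while strain background can matter detectably only under the skin. Better imaging of the flank cannot reveal an effect confined to the gland.

1. Randomize mice of each genotype to the flank or the fourth fat pad. This is the essential step, because neither site reveals every effect.
2. Use age-matched females and one cell preparation, starting with 2.5 million cells in 100 µL of PBS. Matching keeps other variables from posing as site effects. Omit Matrigel unless engraftment requires it, since it might replace support that the knockout lacks.
3. Pilot both sites to set timing and group sizes. The evidence for site-specific gene effects is narrow, so you need estimates for your own system.
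4. Include flank groups of NOD and C57BL/6 Rag1-null mice bearing MDA-MB-231. Larger tumors in NOD show that the assay can detect a host effect.
5. Scan for four weeks and compare sites near day 21, because necrosis and ulceration develop above roughly 500 mm³. For caliper checks, use length × width²/2, and analyze those values separately from the scans.
6. Model log volume against genotype, site, time and their interactions, with mouse as a random effect to account for repeated scans. Test genotype by site directly, because significance at only one site does not establish that the effects differ.
7. Report the knockout-to-wild-type ratio and confidence interval for each site. State the site, dose and time beside any null result, so that nobody takes it to mean the gene is dispensable everywhere.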